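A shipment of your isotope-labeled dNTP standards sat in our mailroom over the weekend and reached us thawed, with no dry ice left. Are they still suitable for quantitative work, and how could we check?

They are probably still usable, but check them before relying on them for absolute quantification. dNTPs in neutral or slightly alkaline solution generally tolerate a couple of days at room temperature. Assuming these are carbon-13 or nitrogen-15 standards, the label itself will be unaffected. The main risk is some hydrolysis to diphosphates and monophosphates, which lowers the true triphosphate concentration.

For now, check for leaks, mix and spin down the vials, and freeze them in small aliquots at the temperature on the data sheet. Photograph the packaging and send us the order and lot numbers with the delivery dates, so the incident is on record if you need a replacement.

The most direct check is to mix each standard with an equal nominal amount of fresh unlabeled dNTP, whose concentration you have confirmed by UV, and run triplicate LC-MS injections. After allowing for isotopic purity, the peak area ratio should be close to one, within your usual precision, typically 5 to 10%. An unaffected labeled lot is also a good comparator if you have one.

Look for labeled diphosphate and monophosphate as well, counting only peaks at their own retention times, because fragmentation in the source produces the same ions under the triphosphate peak. Alternatively, use anion-exchange or ion-pair HPLC with UV detection and compare purity with the certificate of analysis. Absorbance alone will not reveal the damage, since the breakdown products absorb essentially identically.

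If the results match the specification, use the standards normally. A small loss is acceptable for internal standards, provided you add the same amount to every sample and unlabeled calibrator, as the error then cancels. Replace them if degradation exceeds roughly 10%, if breakdown products interfere with other nucleotides you measure, or if your work requires a certified concentration with documented storage.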